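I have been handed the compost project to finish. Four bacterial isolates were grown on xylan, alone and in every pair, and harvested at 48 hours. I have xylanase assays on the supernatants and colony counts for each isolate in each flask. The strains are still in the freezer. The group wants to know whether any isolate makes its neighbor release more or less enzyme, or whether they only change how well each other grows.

I need the activity each pair would have if only growth changed. Activity per cell times coculture count is tempting, but accumulated enzyme can level off with density. If an isolate drops fivefold and stays on its plateau, I would credit it with a fifth of its real contribution and call the rest stimulation. For one that grows better, I would invent suppression.

So the main job is measuring activity against density for all four isolates, including the vigorous ones.

First I will express the assays as rates, since fractions of xylan degraded do not add. I will blend monoculture supernatants and confirm that rates add after allowing for dilution. Xylan-degrading enzymes can act synergistically, and if these do, or destroy one another, this calculation is unusable.

Next I will grow each isolate alone to final densities spanning its solo and paired counts, always with the same starting xylan and 48-hour harvest. Any that needs a partner gets graded spent medium, starting around 1:40 to 1:10. I must ultrafilter it with a cutoff well below the size of these xylanases and verify that it is inactive. Different donors should give one curve, or density alone does not determine output.

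Then I will fit V(n) = un/(K + n), with plateau u and half-saturation density K, alongside a proportional line. Evidence for saturation is narrow, so my curves must decide. Well below K, per-cell scaling is fine.

Summing the curves at paired counts gives P, and at solo counts gives S. I will check S against the plain sum of measured monoculture activities, which stays as my benchmark and may predict just as well.

For observed activity O, I will report both P − S, the population effect, and O − P, the apparent secretion change, with fitting and counting errors propagated. They can partly cancel, and the second also contains my calibration error, so it only suggests regulation.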